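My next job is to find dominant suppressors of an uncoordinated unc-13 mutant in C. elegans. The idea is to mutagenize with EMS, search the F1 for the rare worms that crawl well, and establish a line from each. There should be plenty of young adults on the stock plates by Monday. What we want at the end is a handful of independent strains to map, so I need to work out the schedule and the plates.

The easy course would be to wash off Monday's adults, treat them, and count every good crawler among their offspring as a mutant. But an F1 can look suppressed and have nothing to pass on. In selections for dominant unc-17 suppressors, most fertile candidates from treated young adults give no line, probably because their body tissue carries the mutation and their germline does not. Candidates from parents treated at L1 to L3 nearly always transmit. That has not been established for unc-13, but staging costs me so little that I will use larvae anyway.

So Monday's adults are only my source of eggs. Once they are gravid I will bleach them, let the eggs hatch overnight in M9 buffer, and put the arrested L1s on food. Anything from L1 to L3 will do, and L2 suits my week. This is the part I must get right, so I will look at the larvae before making up the mutagen. Then they get 0.05 M EMS for 4 hours in the fume hood, followed by thorough washing.

I need many plates, with the treated parents divided among them before they start laying. One parent can produce several offspring with the same mutation, so each plate can contribute only one independent line to my count. I will number the plates and keep that number with every candidate.

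Each F1 that crawls well then goes onto a plate by itself so that I can score its F2. A heterozygote should give about three-quarters good crawlers, and an animal that is already homozygous should give nothing else. I will discard any candidate with no suppressed progeny and take one transmitting line from each parental plate forward for mapping.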